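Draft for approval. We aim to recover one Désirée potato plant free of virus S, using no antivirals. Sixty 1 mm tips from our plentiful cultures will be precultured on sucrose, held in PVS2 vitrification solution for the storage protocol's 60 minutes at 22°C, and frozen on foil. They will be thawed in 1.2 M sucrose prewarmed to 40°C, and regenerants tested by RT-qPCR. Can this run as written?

Comments. Ice damage during slow warming is the usual fear, but tiny tips on foil will warm quickly in a 40°C solution.

More troubling is that a timing meant for preservation has been borrowed for elimination. When a treatment is supposed to destroy some cells and spare others, conditions that give comfortable recovery probably spare too many. In these tips, infected cells near the meristem would live on into the shoot. Expect about half to regrow, still infected, which could persuade you that cryotherapy cannot remove this virus.

The exposure needs to be so long that only 3–5% of frozen tips regrow. Cutting it short also costs shoots but doesn't clear the virus, nor does a moderate extension or a long soak alone. Support for the exact figures is slight, so calibrate them:

1. Freeze pilot groups after 120, 135 and 150 minutes at 22°C.
2. Choose the time leaving a few percent with organized shoots, ignoring tips that merely stay alive.
3. Treat more than 180 tips, allowing for roughly one clean plant per 60.
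4. Test every regenerant at three months, and retest negatives after three greenhouse months.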